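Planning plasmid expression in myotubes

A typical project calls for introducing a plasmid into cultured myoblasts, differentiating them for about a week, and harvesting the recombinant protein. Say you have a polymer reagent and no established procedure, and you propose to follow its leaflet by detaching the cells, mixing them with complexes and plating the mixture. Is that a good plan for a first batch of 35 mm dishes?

Start with attached cells instead. Even when recommended, polymer transfection in suspension can impair differentiation and give little protein. This is known in C2C12 cells given a myosin fragment plasmid with GenJet, where differentiation was assessed only by eye and the cause remains unknown. With other stocks or reagents it is a risk, and avoiding it takes almost no extra work.

1. Grow the myoblasts in their final dishes to about 95% confluence. This matters most, as it avoids the suspension step and provides the contact that fusion requires.
2. Mix 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM per dish, and allow 15 minutes at room temperature for complexes to form. For another polymer, begin with its own recommended ratio.
3. Swap the culture medium for a further 200 µL of serum-free DMEM, then add the complexes. Keep the total near 400 µL, because half as much can lower expression, probably by covering the cells poorly.
4. Leave at 37 °C for 20 minutes. There is no clear advantage in doubling this recipe's dose or exposure.
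5. Add 2 mL warm growth medium for 3.5 hours, which returns the cells to serum and a normal volume.
6. Rinse with DPBS to remove the growth medium, then switch to low serum to induce differentiation. One suitable mixture is DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Feed daily and harvest on day 7. Myosin fragment expression starts to plateau then, though your construct's timing may differ.

Should suspension be essential, first compare it with attached transfection and with replating without complexes, scoring fusion and expression on day 7. If both replated groups fuse badly while attached cells fuse, examine your handling. If only the transfected suspension cells fail, try a lower dose. Without such a need, plate first and follow the steps above.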